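What does a computer actually know about the things it counts? Ask it to measure bacterial biofilm, and it finds dark patches. But when viruses burst bacteria, even mutants that cannot make biofilm matrix may clump, possibly because released polymers push them together. The clumps get scored, and the mutants' defect is hidden.

Ask it for viable pollen, and it finds stained spots. Some varieties carry little blobs, probably expelled cytoplasm, which pass as extra grains and raise their scores. In both cases, two different things satisfy one visual description, and the computer adds them up.

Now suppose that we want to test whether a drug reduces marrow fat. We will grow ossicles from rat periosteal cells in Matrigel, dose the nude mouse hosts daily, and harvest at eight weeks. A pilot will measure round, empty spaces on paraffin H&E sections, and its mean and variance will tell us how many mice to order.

Notice that we have defined our object by its silhouette, so anything with that silhouette will swell the total. Our biofilm, or viable grain, is the fat cell. Our clump, or blob, is a vacuole that probably holds residual gel, and such vacuoles can persist at eight weeks. The pilot could therefore overstate fat, and we might order mice to test a drug against fat that never formed.

The other two problems yield to size limits. We have no validated limit, so we must ask what the holes contain. Reserve frozen pilot tissue for Oil Red O, since paraffin processing removes lipid, and stain for perilipin, running real fat alongside. Accept spaces with a perilipin rim and supporting lipid staining. Check also that the surrounding cells include blood precursors and megakaryocytes, because inflammation can fill a cavity too. Calculate your mouse numbers from confirmed adipocytes, and if there are none, change the model first.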